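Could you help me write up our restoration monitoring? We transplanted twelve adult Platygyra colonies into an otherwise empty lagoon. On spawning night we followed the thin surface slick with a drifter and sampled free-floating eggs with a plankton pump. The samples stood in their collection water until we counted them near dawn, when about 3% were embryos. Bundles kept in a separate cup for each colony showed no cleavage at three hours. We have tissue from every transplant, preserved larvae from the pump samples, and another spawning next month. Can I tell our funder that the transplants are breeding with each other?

You need the larval genotypes first. Platygyra can self, and your pump collected eggs in water that may have held mostly their own parent's sperm. The whole 3% could be selfing. Blank cups cannot exclude this, because the barrier to selfing may weaken as gametes age, and you scored them well before the samples. Evidence for that delay is thin, so check it next month.

1. Record each colony's spawning night and time to identify plausible mates.

2. Keep sealed bundles from each colony separately, along with washed, sperm-free eggs to test for parthenogenesis.

3. Score controls and pump samples at about three and six hours, noting cleavage stage. First cleavage takes one to two hours, so two-cell embryos at six hours were fertilised at four to five. In a sealed control, that suggests delayed selfing.

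4. Isolate embryos by the four-cell stage, before they fragment easily, and rear them for about 36 hours.

5. Genotype larvae and all twelve adults at several hundred filtered SNPs. This matters most, and you can begin with your preserved material.

6. Because pumped eggs have unknown mothers, assign parent pairs, allowing one colony to be both parents. Allow for genotyping error and unsampled parents, compare CERVUS with COLONY, and validate on known crosses.

7. Confirm that apparently selfed larvae carry only one colony's alleles and retain about half its heterozygous loci. Mitotic clones retain nearly all, while outcrossed larvae carry a second parent's alleles. Sperm-triggered meiotic parthenogenesis remains hard to exclude.

8. Multiply total fertilisation by the outcrossed fraction of genotyped larvae. If none of n is outcrossed, that fraction's 95% upper limit is roughly 3/n, which is optimistic if few mothers contributed.

For now, tell your funder that cross-fertilisation in the samples was at most about 3% and could have been zero.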